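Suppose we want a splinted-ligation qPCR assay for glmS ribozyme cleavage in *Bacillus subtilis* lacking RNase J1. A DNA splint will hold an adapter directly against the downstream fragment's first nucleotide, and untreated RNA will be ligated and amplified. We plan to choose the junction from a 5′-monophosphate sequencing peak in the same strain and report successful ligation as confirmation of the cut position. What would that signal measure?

Both assays require a 5′-monophosphate, whereas glmS cleavage creates a 5′-hydroxyl. Their agreement therefore cannot establish the cut.

Let cleavage occur between nucleotides n and n + 1. The upstream fragment ends at n, and the downstream fragment begins at n + 1. Ligation signal at any position depends on the number of ends there multiplied by the fraction bearing a monophosphate. For freshly cut RNA, that fraction is zero.

In this mutant, monophosphate sequencing instead shows a glmS peak at n + 3, probably through trimming by something still unidentified. A splint designed from that peak would test for the same displaced end, apparently confirming a bond two nucleotides too far downstream.

Finding n requires measurements free of that phosphate requirement. Rend-seq, or end-enriched RNA sequencing, captures n + 1 by cDNA circularization, though n + 3 can appear too. With T4 polynucleotide kinase dephosphorylation, in cells lacking PNPase, RNase R, RNase PH and YhaM, it also maps the upstream end at n. Assign the cut from that adjacent pair, and describe the splint assay as targeting the shifted product.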